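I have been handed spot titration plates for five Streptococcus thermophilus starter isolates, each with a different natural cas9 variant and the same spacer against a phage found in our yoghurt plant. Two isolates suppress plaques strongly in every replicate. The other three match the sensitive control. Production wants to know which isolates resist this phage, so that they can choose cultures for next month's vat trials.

Production is asking about phage resistance, which is exactly what these plates measure. If I had to say whether the three sensitive isolates retain any interference, I would worry that repeated infection cycles were hiding weak activity, and I would compare transformation with target, escape and empty plasmids. But activity too weak to hold back this phage would not change the choice. I will calculate each efficiency of plaquing against the sensitive control, recommend the two resistant isolates, and describe the others as giving no detectable protection.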